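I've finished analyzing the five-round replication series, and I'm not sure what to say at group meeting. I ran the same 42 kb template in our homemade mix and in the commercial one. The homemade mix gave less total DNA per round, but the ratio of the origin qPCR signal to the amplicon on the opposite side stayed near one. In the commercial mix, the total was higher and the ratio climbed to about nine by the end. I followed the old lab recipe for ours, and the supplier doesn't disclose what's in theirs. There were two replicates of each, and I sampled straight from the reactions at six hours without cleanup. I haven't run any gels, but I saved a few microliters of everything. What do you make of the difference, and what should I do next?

My best bet is that shorter, origin-containing molecules are taking over in the commercial mix. They replicate faster, which explains both the higher yield and the climbing ratio. Stalled forks are next likeliest, since repeated initiation without completion also enriches the origin. A qPCR artifact from the crude mix is less likely, because it should be similar every round.

I'd check in this order:

1. Repeat the qPCR on 1:100 and 1:1,000 dilutions, normalized to the starting template. Interference should fade with dilution.
2. Run rounds one, three and five beside the template on 0.5% agarose, uncut and digested, after SDS and proteinase K treatment (clean up before digesting). Use SYBR Gold to spare your samples. Discrete new bands suggest deletions, while smears and material in the well suggest unfinished replication.
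3. If that's ambiguous, nanopore sequence round five. Deletions give sharp junctions, whereas stalling usually gives coverage sloping away from the origin.

For deletions, restart from the original template with fewer rounds and gentler dilutions. Also see whether your recipe includes a crowder. In oriC reactions coupled to PURE, dextran can suppress smaller circles, possibly by limiting breakage and religation. Whether that explains your difference is uncertain, so test the commercial mix with and without 8% (w/v) dextran 200,000 for at least three rounds. For stalling, try less template or extra dNTPs. Meanwhile, use the homemade mix.

At group meeting, say that the commercial mix makes more DNA but becomes origin-biased, while yours stays balanced, with two replicates each and sizes still unchecked. A ratio of one doesn't prove intact circles, because concatemers give that too.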